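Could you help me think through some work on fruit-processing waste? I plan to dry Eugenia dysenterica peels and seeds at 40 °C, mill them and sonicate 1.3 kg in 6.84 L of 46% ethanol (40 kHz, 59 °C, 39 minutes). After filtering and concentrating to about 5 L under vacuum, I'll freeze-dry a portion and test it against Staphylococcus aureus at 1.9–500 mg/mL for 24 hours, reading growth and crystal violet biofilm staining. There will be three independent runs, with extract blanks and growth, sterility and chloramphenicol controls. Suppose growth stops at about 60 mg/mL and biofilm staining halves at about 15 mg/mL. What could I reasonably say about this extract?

You could say that the crude extract inhibits this S. aureus strain in vitro, with a minimum inhibitory concentration (MIC) of about 60 mg/mL, and that it halves biofilm biomass at about a quarter of that concentration. This is weak activity, since crude extracts usually attract interest at roughly 1 mg/mL or below, but it is a reasonable starting point for fractionating a waste material.

You might wonder whether freeze-drying cost you the active compounds and made the extract look weaker than it is. That would require them to be volatile or unusually fragile. The likely contributors, tannins and flavonoids, are nonvolatile, and they will already have been through sonication at 59 °C and vacuum concentration. Drying them cold and under vacuum is gentler than either step. Even a loss of a fifth would be smaller than one twofold dilution, so it would not change your conclusion.

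Your blanks account for the extract's own colour and staining, and the other controls and three runs support the endpoints. Report the MIC as growth inhibition, since a claim of killing needs subculture from the inhibited wells. The staining result describes reduced biofilm formation, as the extract is present while the biofilm develops. Put your growth readings at 15 mg/mL beside it: if growth is near normal, you can describe an effect on biofilm beyond simple growth suppression.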